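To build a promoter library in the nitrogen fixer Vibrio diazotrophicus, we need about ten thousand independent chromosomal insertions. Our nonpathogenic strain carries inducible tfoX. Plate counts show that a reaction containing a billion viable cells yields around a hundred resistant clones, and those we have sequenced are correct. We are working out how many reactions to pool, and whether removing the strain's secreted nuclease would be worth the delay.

Clone yield is Y = N × f, where N counts viable cells and f is transformation frequency. Here f is 10⁻⁷, so pooling would take a hundred reactions.

That calculation assumes f is fixed. Write it instead as c × p, where c is the fraction of cells equipped to import and integrate DNA, and p is their chance of success. Removing the nuclease chiefly improves p by sparing donor. However, c depends on two regulators, TfoX and QstR, and the plasmid supplies only one. The other commonly relies on quorum signaling, whose wiring differs even between close relatives. Thus c can remain tiny under full induction.

It follows that supplying both should raise f sharply if QstR is short, and scarcely at all otherwise. Try this quick test before the knockout. Express tfoX followed by qstR from one inducible operon, alongside tfoX-only and vector controls, holding donor constant. Compare replicate values of log10(Y/N).

A hundredfold improvement would shrink the job to about one reaction. Support for such gains is limited, so size the library from your remeasured frequency: reactions = 10,000/(N × f).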